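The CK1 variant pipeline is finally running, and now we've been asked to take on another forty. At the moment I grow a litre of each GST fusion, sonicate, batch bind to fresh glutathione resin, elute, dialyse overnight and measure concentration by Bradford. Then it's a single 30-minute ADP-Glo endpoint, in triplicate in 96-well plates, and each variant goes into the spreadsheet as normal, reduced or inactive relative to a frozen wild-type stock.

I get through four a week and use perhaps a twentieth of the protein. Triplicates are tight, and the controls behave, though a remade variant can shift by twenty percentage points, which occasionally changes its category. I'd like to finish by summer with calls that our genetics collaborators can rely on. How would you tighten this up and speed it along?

I'd shrink the cultures and replicate preps, since your twenty-point shifts arise between preps or days, which triplicate wells can't reveal.

1. Grow three independent 50 mL cultures per variant, lyse chemically and purify in glutathione filter plates. Replace dialysis with spin desalting. Twelve variants weekly is realistic.
2. Purify wild type in every batch and normalise to it, keeping the frozen stock as an assay control. Include a kinase-dead prep.
3. Quantify full-length fusion on a gel, because Bradford also counts free GST and contaminants.
4. Assay three or four enzyme dilutions and use the linear slope.
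5. Consider lambda phosphatase coexpression if your constructs retain the tail, whose autophosphorylation inhibits CK1.
6. Retest inactive and other key variants beside both controls as MBP fusions, ideally also cleaved. A tag can affect a mutant differently from wild type, which replicates won't reveal, though how often is unknown.
7. Report percentages with confidence intervals and the tag used, marking those spanning a cutoff as borderline, GST-only calls as provisional and disagreements between formats as construct-dependent.

Pilot this on four finished variants first, and reserve litre cultures for poor expressers.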